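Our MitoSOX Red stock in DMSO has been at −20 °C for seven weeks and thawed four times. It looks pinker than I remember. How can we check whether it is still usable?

I would replace it for any experiment that matters. MitoSOX oxidizes with air, light and repeated thawing, and a deeper pink suggests that fluorescent product has built up. Color alone isn't conclusive, but seven weeks and four thaws make it likely.

The quickest check is to dilute the old stock and a freshly dissolved vial to 5 µM in HBSS and read both in a black plate beside a buffer blank, at about 510 nm excitation and 580 nm emission. Adding a little purified DNA to every well helps, since oxidized dye is much brighter when bound. If the old stock is clearly brighter, discard it.

To see whether it still works, load cells with each stock at 1 to 2 µM for 20 minutes at 37 °C, wash, then give vehicle or 10 µM antimycin A for 30 minutes. Include unstained cells. A usable stock matches the fresh one in baseline and fold increase, while a spoiled one gives higher background and a smaller response. Without a fresh vial, compare against your earlier runs at the same settings, though that will only reveal substantial deterioration.

Next time, dissolve 50 µg in 13 µL of anhydrous DMSO for 5 mM, freeze single-use aliquots in the dark with desiccant, and aim to use them within a couple of weeks.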